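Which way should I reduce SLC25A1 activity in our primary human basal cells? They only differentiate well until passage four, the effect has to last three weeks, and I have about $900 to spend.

I'd knock it out by electroporating Cas9 protein with synthetic guides, provided you can borrow a nucleofector. The loss is permanent, and editing is usually efficient enough to use the bulk population without spending passages on selection. Two or three guides, a control guide, Cas9 and sequencing should cost roughly $500 to $800. Get quotes first, as buying a whole electroporation kit could put you over budget.

Edit at passage one or two, using chemically modified guides clustered in an early shared coding exon. For a 20 µL reaction, start with about 200,000 cells, 40 pmol Cas9 and 100 pmol total guide, complexed for 15 minutes at room temperature. Use a programme established for bronchial epithelial cells, and treat control cells identically with a safe-harbour guide. Recover in 10 µM Y-27632, expand once and seed inserts by passage three, freezing any spare cells.

Sequence across the site at seeding, aiming for at least 80% disruptive edits, and confirm protein loss if you can borrow an antibody. Sequence again at day 21, because unedited cells can take over and hide a phenotype.

Without an electroporator, I'd use lentiviral shRNA, with two hairpins and a non-targeting control. It fits your budget if your lab already packages virus, and it is also the better choice if complete loss stops the cells growing. Transduce at passage two, select with puromycin for two to three days within that passage, and check knockdown at both ends of the experiment. Transient siRNA won't reliably last three weeks.

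The inhibitor CTPI-2 is the cheapest option, and the best if you need the effect to begin at airlift. Pilot about 10 to 50 µM against matched DMSO and replace it at every feed. Off-target effects are plausible at those doses, so it is most convincing alongside a genetic result. Reducing SLC25A1 activity can lower ciliation, though not with every method or culture system. Whichever you use, check that histone acetylation fell before accepting a negative, since the block may be incomplete or acetate in the medium may supply some cytosolic acetyl-CoA.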